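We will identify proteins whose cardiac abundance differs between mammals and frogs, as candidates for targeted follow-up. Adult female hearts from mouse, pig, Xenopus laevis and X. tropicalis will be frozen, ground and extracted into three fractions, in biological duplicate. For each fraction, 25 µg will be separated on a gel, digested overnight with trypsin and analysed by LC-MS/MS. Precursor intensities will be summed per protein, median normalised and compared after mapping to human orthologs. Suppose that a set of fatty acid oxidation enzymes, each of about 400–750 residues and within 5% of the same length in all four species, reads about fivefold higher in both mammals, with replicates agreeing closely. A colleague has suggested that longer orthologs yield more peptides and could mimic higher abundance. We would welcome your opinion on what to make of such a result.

Summed precursor intensity does tend to rise with protein length, because longer proteins yield more peptides. The relevant comparison, however, is between orthologs of each enzyme, and these differ by no more than 5%. That predicts a bias of roughly 1.05-fold, whereas mimicking the result would require something like a fivefold difference in length. The spread from 400 to 750 residues among different enzymes cancels within each ratio.

Sequence differences matter somewhat more, since they alter cleavage and ionisation, and incomplete frog databases could miss peptides. These effects can distort an individual ratio, but with suitable databases they are unlikely to produce a fivefold shift in one direction across several conserved enzymes, each supplying many peptides. Comparing peptides identical in all four species would be a simple confirmation.

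The duplicated genes of X. laevis could also divide signal between two entries, lowering its apparent abundance by up to about twofold if the copies are not summed. That is too small to explain the result, and diploid X. tropicalis shows the same difference.

The result is best read as a real enrichment of fatty acid oxidation enzymes in these mammalian hearts, roughly fivefold relative to the typical measured protein. It fits the heavy reliance of adult mammalian myocardium on fat and may partly reflect greater mitochondrial content. The enzymes are good candidates for targeted follow-up, ideally using shared peptides with labelled standards, alongside a mitochondrial marker such as citrate synthase.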